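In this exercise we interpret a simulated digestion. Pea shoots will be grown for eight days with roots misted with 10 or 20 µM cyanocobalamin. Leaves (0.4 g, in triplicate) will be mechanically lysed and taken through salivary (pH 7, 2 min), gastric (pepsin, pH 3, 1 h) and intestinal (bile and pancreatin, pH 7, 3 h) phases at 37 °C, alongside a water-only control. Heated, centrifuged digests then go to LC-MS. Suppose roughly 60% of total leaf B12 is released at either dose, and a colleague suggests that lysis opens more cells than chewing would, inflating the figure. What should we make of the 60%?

Your colleague is right that chewing leaves more cells intact, but that matters only if those cells would retain their B12 throughout digestion. Cyanocobalamin is water-soluble and about 1.4 kDa, small enough to pass through primary cell walls. Its main barriers are membranes, which should become leaky in thin leaf fragments over four hours of acid, bile and enzymes. Lysis probably speeds release much more than it raises the final amount.

Heating before centrifugation could also free some bound vitamin. However, peas have no B12-dependent enzymes to bind it tightly, and proteolysis has already had hours to act, so I would expect a small contribution. Your water control shows how much is extractable without digestive fluids, although it cannot test chewing because it is also lysed.

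I would take 60% as a reasonable estimate of in vitro bioaccessibility, with substantial inflation from lysis unlikely. The same fraction at both doses means that the amount released scales with leaf content over this range. Report it as B12 available for absorption, since actual uptake also depends on intrinsic factor and saturates at roughly 1.5 to 2 µg per meal by that route.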